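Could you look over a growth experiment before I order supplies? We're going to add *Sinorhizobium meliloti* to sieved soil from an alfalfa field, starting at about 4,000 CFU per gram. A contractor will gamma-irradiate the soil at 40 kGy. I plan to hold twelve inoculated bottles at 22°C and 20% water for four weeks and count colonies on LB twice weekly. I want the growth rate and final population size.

Add bottles of rewetted, uninoculated soil, and incubate them beside the other twelve. Even a dose this high may leave soil unsterile: *Deinococcus* can remain viable after separate rounds of about 25 and 42 kGy, though that knowledge comes from just one agricultural soil. Any such colonies on LB would inflate your rhizobial counts.

Plate the controls on LB on days 0, 14 and 28, and hold each plate for a week or longer. If nothing grows, use your counts and state the detection limit.

If something grows, try autoclaving first. Within a few days before inoculating a new run, load 500 mL screw-capped glass bottles with 40 g of soil each, on a dry basis. Give them all one 20-minute cycle at 123°C and 17 psig with loose caps, then repeat the controls. Alternatively, count on a selective medium on which the control soil produces no colonies.

Fit the growth curve once the controls are blank on the medium you count with.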